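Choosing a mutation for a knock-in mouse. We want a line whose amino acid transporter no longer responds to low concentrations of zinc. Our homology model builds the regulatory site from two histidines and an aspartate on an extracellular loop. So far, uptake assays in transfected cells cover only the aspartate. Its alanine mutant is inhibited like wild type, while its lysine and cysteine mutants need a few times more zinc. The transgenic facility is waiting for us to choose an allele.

Data like these can arise when a modelled loop puts the wrong residue beside zinc. Removing that side chain does nothing, yet lysine can act from a distance and cysteine can create a new contact. Choosing the largest shift could therefore give us a mouse with its zinc site intact. Hold the order and proceed as follows.

1. Record the aspartate as unnecessary for inhibition and doubtful as a ligand. This matters most. Some sites survive losing a ligand, but the lysine and cysteine shifts cannot show that ours does.

2. Locate all candidates in models of each conformation, noting their domain and access to water, because loops move and other residues may fit better.

3. Mutate the histidines and neighbouring acidic residues to alanine. Wherever that is silent, probe charge with lysine, geometry with cysteine and length with an aspartate-to-glutamate change. A wholly silent series strengthens the case for dropping a position.

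4. Confirm adequate surface expression and uptake, since damaged transporters are uninterpretable. Bulky histidine substitutions may never reach the surface.

5. Titrate zinc from submicromolar to millimolar levels beside wild type and, once identified, a mutant lacking an essential ligand. That control reveals background inhibition.

6. Compare a one-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here v/v0 is uptake relative to zinc-free uptake, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Report K1 and f, since potency can fall while inhibition deepens. Check single-component curves against the control, because they can mean a lost site or complete inhibition through it.

7. Seek a zinc-bound structure before assigning contacts. Simulate without imposed zinc bonds first, since enforced geometry cannot validate itself. Even unforced stability is not proof.

8. Choose an allele that loses high-affinity inhibition but transports normally. Experience with such mutants varies between labs, so verify the pattern in our cells before ordering.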